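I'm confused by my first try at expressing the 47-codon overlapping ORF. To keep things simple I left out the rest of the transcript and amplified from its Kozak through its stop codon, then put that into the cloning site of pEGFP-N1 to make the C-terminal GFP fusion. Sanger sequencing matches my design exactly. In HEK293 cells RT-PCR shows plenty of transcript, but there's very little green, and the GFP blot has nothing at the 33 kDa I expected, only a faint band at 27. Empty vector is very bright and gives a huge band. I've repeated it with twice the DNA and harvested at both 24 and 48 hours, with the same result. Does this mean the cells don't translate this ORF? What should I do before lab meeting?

The problem is the stop codon you included: ribosomes terminate before reaching GFP. The faint 27 kDa band is probably free GFP from leaky scanning or reinitiation. The drop from empty vector actually suggests your ORF is translated in this construct, though that doesn't establish translation from the native transcript.

Before lab meeting:

- Delete the stop by mutagenesis or reclone with a new reverse primer, checking the frame through the linker into GFP.
- Ideally, remove GFP's own ATG too, to suppress free GFP.
- Make a matching ORF start-codon mutant as your negative control.
- Transfect your original DNA amount and blot at 24 to 48 hours, looking for about 33 kDa.

Allow about a week. If the meeting comes sooner, show your blot alongside the corrected design.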